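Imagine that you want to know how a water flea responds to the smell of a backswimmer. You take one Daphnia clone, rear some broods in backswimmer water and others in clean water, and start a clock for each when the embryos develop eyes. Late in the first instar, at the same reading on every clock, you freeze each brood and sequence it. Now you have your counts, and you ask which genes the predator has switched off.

The quick answer may include genes that were simply about to switch on. Your clock measures age, but much of the transcriptome follows the molt cycle. Some broods may have reached premolt while others are still approaching it, and that gap can matter more than the predator. Put more stragglers in the backswimmer group, and premolt genes look suppressed. Adding broods only makes you more confident of the mistake.

So ask each brood where it stands. Two genes, kkv and nvd1, are low after a molt, intermediate in transition, and high before the next. Paint their levels onto your principal component plot. Do look, because this splitting is documented in just one clone. If you find sub-stages, compare like with like, using those with replicates from both treatments.

Then handle what remains. Call the first principal component of the markers' variance-stabilized counts "phase," and use a likelihood-ratio test to ask whether adding treatment improves on phase alone. You need overlapping scores for that. And if delay itself interests you, study phase as an outcome.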